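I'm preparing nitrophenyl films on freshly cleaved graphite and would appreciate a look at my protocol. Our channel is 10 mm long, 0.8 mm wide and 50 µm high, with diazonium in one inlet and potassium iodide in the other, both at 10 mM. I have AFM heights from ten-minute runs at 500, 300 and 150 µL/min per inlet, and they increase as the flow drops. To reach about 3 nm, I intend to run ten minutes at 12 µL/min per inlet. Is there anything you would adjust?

I would change both the flow and the duration. Your channel holds 0.4 µL, so a combined 24 µL/min gives one second of residence. Ten minutes under those conditions may leave only about 1 nm. Iodine forms along with the aryl radicals and scavenges them, and its buildup appears to outweigh better mixing at slow flow. Your three settings probably all lie on the fast side of a maximum, so their trend cannot safely be extended.

Start at 60 µL/min per inlet, which gives 0.2 seconds, and add runs at 25 and 100. Keep them at ten minutes so that your existing samples remain comparable. Measure scratch depth at a fixed distance from the junction, and also scan along the channel. Film that thickens and then thins downstream warns against going slower.

Evidence at slow flow is sparse, so let these samples decide where your optimum lies. If you cannot spare the graphite, stay at 150, your best measured setting.

Finally, lengthen the run at the chosen flow. Check at one and two hours, since growth slows sharply after the first layer.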